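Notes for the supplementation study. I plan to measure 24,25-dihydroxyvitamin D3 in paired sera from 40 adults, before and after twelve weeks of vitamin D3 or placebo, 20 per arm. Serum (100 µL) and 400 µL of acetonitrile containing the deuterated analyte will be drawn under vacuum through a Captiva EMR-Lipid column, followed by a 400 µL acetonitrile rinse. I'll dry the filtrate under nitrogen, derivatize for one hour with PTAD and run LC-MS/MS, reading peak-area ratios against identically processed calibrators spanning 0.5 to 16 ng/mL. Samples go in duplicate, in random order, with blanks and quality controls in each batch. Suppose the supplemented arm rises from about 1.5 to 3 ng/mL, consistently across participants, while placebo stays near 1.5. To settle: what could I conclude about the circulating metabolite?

The first thing I would consider is whether extraction could distort the comparison. Acetonitrile releases the metabolite from its binding protein, and your roughly 80% organic load suits the lipid-removal sorbent. Some analyte may be retained, and the neat acetonitrile rinse may carry some lipid through, but the deuterated standard shares those losses, the PTAD reaction and most ion suppression. To mimic your result, recovery relative to that standard would have to double only in post-supplementation sera. That is implausible with randomized processing and passing quality controls.

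Selectivity deserves a closer look. Other dihydroxy metabolites have the same mass, and some also rise with supplementation. The 1,25 form circulates at only tens of pg/mL and gives a different main PTAD fragment, so it cannot supply an extra 1.5 ng/mL. The 25,26 and 23,25 forms and the 3-epimer can share your transition, so check their retention times, bearing in mind that PTAD gives two adduct isomers. These metabolites are normally less abundant than your analyte, however. Coelution could inflate the absolute values somewhat, but is unlikely to account for the rise.

Both concentrations sit comfortably within your calibration range, and the flat placebo arm argues against season or storage as the explanation.

You could therefore conclude that twelve weeks of vitamin D3 roughly doubled circulating 24,25-dihydroxyvitamin D3, an increase of about 1.5 ng/mL relative to placebo. This refers to the unconjugated metabolite, protein-bound and free together. The rise is what you would expect when more 25-hydroxyvitamin D3 is available for 24-hydroxylation. It does not by itself show that CYP24A1 was induced, so if that matters, measure 25-hydroxyvitamin D3 in the same sera and examine the ratio.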